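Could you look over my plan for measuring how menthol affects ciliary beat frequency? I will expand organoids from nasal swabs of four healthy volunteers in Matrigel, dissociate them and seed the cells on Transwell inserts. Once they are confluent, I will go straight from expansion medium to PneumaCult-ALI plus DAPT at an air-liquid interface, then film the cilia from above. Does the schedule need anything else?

Your schedule is fine. The concern with nasal cells arises when they are differentiated as organoids in Matrigel, where most stay solid and the solid ones show hardly any motile cilia. For that format, four days in growth-factor-free basal medium beforehand might help, though labs get different results and you would need to check it against a direct switch. Your cells, however, will differentiate as Transwell monolayers, which produce plenty of beating cilia without that step. Change straight to PneumaCult-ALI plus DAPT at confluence, and begin the menthol recordings once the inserts are well ciliated.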